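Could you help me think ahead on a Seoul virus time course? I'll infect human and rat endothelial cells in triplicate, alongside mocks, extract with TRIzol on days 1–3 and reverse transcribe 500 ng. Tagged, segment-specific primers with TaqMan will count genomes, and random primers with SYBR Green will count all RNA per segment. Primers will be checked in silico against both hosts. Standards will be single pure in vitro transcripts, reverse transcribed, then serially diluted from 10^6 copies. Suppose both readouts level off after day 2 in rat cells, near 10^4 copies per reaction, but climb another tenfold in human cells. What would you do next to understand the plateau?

Tagged priming selectively counts the negative-sense genome, while random priming also captures antigenome and mRNA. Both measure the RNA present at harvest, which is the balance of synthesis, decay and export in virions.

Pure transcripts may reverse transcribe more efficiently than viral RNA within 500 ng of cellular RNA, so your absolute counts could be somewhat low. That bias should be similar each day, however, and would not flatten a curve. Nor is 10^4 copies an assay ceiling, since it lies within your standards and the human samples climb past it. With clean mocks and agreement between two chemistries, I would treat the plateau as real.

I would first ask whether the infection stops spreading or each infected cell stops accumulating RNA. Stain parallel wells for nucleocapsid on days 1–3, recording the percentage of positive cells, signal per cell and total cell number. A stalled percentage well below 100% suggests limited spread. If nearly all cells are positive and their signal is steady, they have probably reached a lower steady state than the human cells. Falling numbers of positive cells would point to their loss.

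From the same time course, measure supernatant genomes and infectious titre by focus assay. Continued release alongside flat intracellular RNA would mean ongoing replication balanced by export and decay, which would fit persistence in the reservoir host. Declining release would favour restriction.

Meanwhile, use your existing random-primed cDNA to measure interferon beta and interferon-stimulated genes such as Mx and Isg15, with species-specific primers and comparison to each mock. Induction preceding the rat plateau would make innate control a good candidate, while little induction would direct attention to host factors or viral self-regulation. Extending sampling to days 5 and 7 will show whether the rat level holds and whether the human cells simply plateau later.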